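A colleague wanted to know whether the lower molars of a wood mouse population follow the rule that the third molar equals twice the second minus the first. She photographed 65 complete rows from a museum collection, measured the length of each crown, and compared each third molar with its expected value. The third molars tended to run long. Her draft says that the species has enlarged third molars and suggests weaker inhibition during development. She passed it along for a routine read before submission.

The draft supports a statement about length only. The same third molars can exceed the inhibitory cascade prediction in length and fall short of it in area, because a wide second molar raises the predicted area while a narrow third molar lowers the observed one. Neither measure is established as better. Area is the model's original variable, but length may be less tied genetically to body size. Evidence for reversal is limited to one species, so she should check her own photographs as follows.

1. Measure maximum mesiodistal length and buccolingual width on every tooth, with replicates. Multiply them to estimate area.

2. Compare sexes and localities before pooling. A ratio with a coefficient of variation above about 15% hints at a mixed sample, unless third molars are sometimes absent.

3. On identical specimens, calculate D = (M3 − 2M2 + M1)/M1 once from lengths and once from areas. Bootstrap individuals to get a 95% interval for each mean. Positive values mean larger than predicted.

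4. For each measure, regress M3/M1 on M2/M1 by reduced major axis, expecting slope 2 and intercept −1.

5. Since a sample can sit near that line without varying along it, test the following for both measures, allowing for measurement error. Her sample exceeds the 40–50 complete rows needed.
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

6. State the direction for length and for area separately.

The last step decides what the paper can claim. The word "enlarged" can stand alone only if both intervals lie above zero. Otherwise, she should attach each result to its measure and examine the width ratios for shape differences before suggesting anything about inhibition.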